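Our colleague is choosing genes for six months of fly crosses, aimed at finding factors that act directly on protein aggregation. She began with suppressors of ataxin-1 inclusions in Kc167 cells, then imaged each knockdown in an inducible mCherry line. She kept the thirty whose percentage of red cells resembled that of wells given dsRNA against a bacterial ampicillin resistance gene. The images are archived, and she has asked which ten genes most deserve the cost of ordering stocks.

A ratio to a control dsRNA reflects what the control does as well as what the hit does. A bacterial sequence can silence a fly gene through a short match and thereby lower reporter expression. If hers does, the shortlist may favor genes that reduce inclusions simply by supplying less protein. She should settle this before ordering flies.

1. She should search both control strands against the fly transcriptome for 19-nucleotide matches and choose a second, unrelated control with none.

2. The decisive step is to compare both controls with cells given no dsRNA, under identical induction. Her archive may contain useful wells, and a small plate can supply what is missing.

3. From independent experiments, she should estimate each control's ratio to untreated cells, with a confidence interval. She needs intensity per cell too, because a dimmed cell can still count as red. Agreement well within her tolerance means no correction is needed. Equal drops suggest a general dsRNA effect and call for a dose-matched baseline. A drop in just one control calls for replacing it.

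4. If her original control is biased, with ratio c, she should multiply each hit-to-control ratio by c. For illustration, at c = 0.75, an apparently unchanged hit has lost a quarter of its expression. This correction is provisional. Survivors need retesting against a validated control in both the mCherry and ataxin-1 lines, since an off-target could alter both readouts.

5. She should confirm survivors with non-overlapping dsRNAs, titrate the inducer to learn what expression loss alone reduces inclusions, and set her tolerance below that. The stocks to order are for confirmed suppressors within that tolerance, starting with the smallest expression changes.

The evidence for such bias is sparse and qualitative, so only her own comparison can show whether the shortlist needs to change. Her final choices should hold against either clean control.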